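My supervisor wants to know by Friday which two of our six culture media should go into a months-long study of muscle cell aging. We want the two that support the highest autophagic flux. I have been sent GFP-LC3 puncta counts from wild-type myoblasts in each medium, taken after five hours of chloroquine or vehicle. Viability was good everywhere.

My shortlist depends on what those five hours produced. Chloroquine can put LC3 on membranes other than autophagosomes, perhaps more in some media than others. Healthy cells could therefore give me the wrong winners, and Friday's list can only be provisional.

Before we commit, I need matched FIP200-null myoblasts with the same reporter, verified to lack autophagy. I will run both lines through a drug and vehicle time course in all six media, checking lysosomal inhibition alongside. For each, Δ is the drug mean minus the vehicle mean.

Exposure must last until lysosomes are impaired and wild-type Δ is reliably positive. It must end before null Δ moves from zero, counts saturate or cells suffer. I will choose one time satisfying every medium, however incomplete the block, and confirm there that the null's confidence interval excludes effects that could reorder the leaders. Failing that, I will change dose or inhibitor.

Then I can rank by log2(drug mean/vehicle mean), inspect Δ and both means for baseline effects, and check the finalists with separately calibrated protease inhibitors.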